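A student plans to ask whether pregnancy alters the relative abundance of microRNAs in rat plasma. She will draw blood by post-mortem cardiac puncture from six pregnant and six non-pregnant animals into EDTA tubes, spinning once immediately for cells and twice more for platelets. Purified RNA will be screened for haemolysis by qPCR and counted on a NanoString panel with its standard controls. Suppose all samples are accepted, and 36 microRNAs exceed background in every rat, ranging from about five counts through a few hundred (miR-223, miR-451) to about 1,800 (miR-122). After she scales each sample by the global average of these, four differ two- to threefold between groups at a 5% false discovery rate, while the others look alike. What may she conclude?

Scaling by a global average makes every value depend on the other microRNAs, so miR-451 from ruptured red cells is worth a moment's thought. To manufacture these differences, it would have to shift that average about twofold, and mainly in one group. Here it contributes a few hundred counts to a total of at least a few thousand, so even doubling it would move the average by roughly a tenth or less. The samples also passed the haemolysis screen. Moreover, a distorted scaling factor would push all 36 microRNAs in the same direction, whereas 32 look alike between groups. Haemolysis therefore does not explain the pattern.

She may conclude that pregnancy is associated with a selective change in the plasma microRNA profile of these rats. At the stage sampled, four of the 36 consistently detected microRNAs differ two- to threefold in relative abundance at a 5% false discovery rate, and the rest show no detectable change with six animals per group.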